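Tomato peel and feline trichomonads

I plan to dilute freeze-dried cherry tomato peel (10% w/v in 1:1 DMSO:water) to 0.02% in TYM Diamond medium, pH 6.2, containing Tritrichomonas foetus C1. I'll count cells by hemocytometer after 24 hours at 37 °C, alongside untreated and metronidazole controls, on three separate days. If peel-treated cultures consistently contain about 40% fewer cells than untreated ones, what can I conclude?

If this result proved misleading despite good controls, the first suspect would be the solvent, which the untreated cultures lack. Going from 10% to 0.02% is a 500-fold dilution, leaving 0.1% DMSO. Trichomonads generally tolerate that well, and a 40% reduction would be expected to need many times more. A matched vehicle control is worth including, but is unlikely to alter the result.

The next suspect would be something introduced with the peel that neither control contains. At 200 μg/mL, its acids are too dilute to shift the pH of this rich, buffered medium appreciably. Pesticide residues of roughly 10 mg/kg of dry peel would give only about 2 ng/mL, so an exceptionally potent or heavy residue would be needed.

The last suspect is the count itself, since peel fragments might obscure cells or promote clumping. Hiding four cells in ten would require conspicuous debris or aggregates, which would be evident in the hemocytometer. At this loading, and with well-mixed samples, motile trichomonads should be easy to distinguish from plant material.

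The straightforward conclusion therefore holds: this peel preparation at 0.02% inhibits the net growth of T. foetus C1 in vitro, leaving about 40% fewer cells at 24 hours. The count does not distinguish slower division from killing, identify the active constituent or establish efficacy in cats. A dose series and a regrowth test after washing would be the natural next steps.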